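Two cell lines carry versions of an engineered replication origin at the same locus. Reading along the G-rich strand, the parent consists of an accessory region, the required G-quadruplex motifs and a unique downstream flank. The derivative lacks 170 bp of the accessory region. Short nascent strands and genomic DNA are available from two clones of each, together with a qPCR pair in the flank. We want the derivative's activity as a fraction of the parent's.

Begin with what the assay counts. A nascent strand contributes only if it spans the amplicon. Strands start near the motifs and extend for varying lengths, so the fraction spanning a site depends on its distance, d, downstream of the last required motif's 3′ end. Call that fraction f(d). After subtracting background, the measured quantity is

Q = k × A × f(d),

where A is origin activity and k collects strand recovery, copy number and primer response.

Removing k by calibration and normalisation gives an enrichment E. If initiation remains anchored to the motifs with the same profile, then

E(derivative) / E(parent) = [A(derivative) / A(parent)] × [f(d′) / f(d)],

where d′ is the distance in the derivative.

The last factor causes trouble when DNA is removed between the motifs and the amplicon. Limited evidence suggests that it can reach about two for a shift of under 200 bp. In that case, the amplicon must be moved to restore the distance.

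This deletion, however, lies upstream of the motifs, while the amplicon lies downstream. Nothing between them has changed, so d′ = d and the factor is one. The shared pair gives the required ratio directly.

1. Run the flank pair, a pair at a strong endogenous origin and a background pair about 5 kb away on every preparation.
2. Convert the results to quantities using standard curves of the same line's genomic DNA, which controls for efficiency and copy number.
3. Calculate E = (flank − background) / (endogenous origin − background).
4. Divide each derivative clone's E by the parental mean, and report the variation among clones.

The remaining assumption is that the profile keeps its shape and position. It can be checked with a few more amplicons, shared by both lines. If the profile shifts or broadens, report it in place of a single ratio.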